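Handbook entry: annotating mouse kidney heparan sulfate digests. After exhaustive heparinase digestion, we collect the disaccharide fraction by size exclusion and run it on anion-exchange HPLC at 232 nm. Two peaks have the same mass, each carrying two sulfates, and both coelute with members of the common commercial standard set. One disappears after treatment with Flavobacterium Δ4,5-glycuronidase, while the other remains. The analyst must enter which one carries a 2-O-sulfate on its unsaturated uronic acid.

1. Check the size of the fragments, because this decides how to read a surviving peak. Tetrasaccharides bearing a 3-O-sulfate often resist glycuronidase even with a free terminal 2-OH, so they need a Δ4,5 2-O-sulfatase test and an ultraviolet cross-check. These peaks are common disaccharides, and the usual reading applies.

2. Compare the treated sample with an untreated aliquot at the same dilution. This shows that the missing peak was consumed by the enzyme rather than lost through a poor injection.

3. Enter the peak that disappeared as having a free 2-OH. The enzyme can remove the unsaturated residue, and with it the absorbance at 232 nm, only when that position is unsulfated.

4. Enter the surviving peak as 2-O-sulfated. Among the common disaccharides, that sulfate is what stops an active enzyme.

5. Record the matching standard beside each assignment, since retention provides independent support. Then integrate the untreated trace and report the composition as usual. No additional digestion is needed.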